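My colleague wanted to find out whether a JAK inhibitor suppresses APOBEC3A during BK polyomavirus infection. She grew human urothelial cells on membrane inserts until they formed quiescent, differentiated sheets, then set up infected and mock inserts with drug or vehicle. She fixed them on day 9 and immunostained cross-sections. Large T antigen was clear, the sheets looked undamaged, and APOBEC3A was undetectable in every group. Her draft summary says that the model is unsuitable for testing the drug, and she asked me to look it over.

Differentiated urothelium shows APOBEC3 late in infection, when damaged cells are being expelled, and viral antigen appears well ahead of that. Her undamaged sheets had probably not yet responded, leaving the inhibitor nothing to suppress. Even day 14 could have given the same blank slides.

I recommended repeating the experiment with all groups fixed at around three weeks. Support for that timing is limited, and cultured cells from different donors can differ by weeks, so she should keep spare infected vehicle inserts. One examined near day 21 should show inclusions, dissolving nuclei and apical loss of VP1-positive cells before she commits the rest. If it does not, she can wait while the mocks remain healthy. If the sheet has collapsed, the next run should end earlier.

She should then co-label APOBEC3A and VP1 at several levels, with a positive staining control, and tally infected, adjacent and distant cells separately. The adjacent, antigen-negative cells should supply most of the signal. Only when infected vehicle sheets exceed their mocks can she judge the drug.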